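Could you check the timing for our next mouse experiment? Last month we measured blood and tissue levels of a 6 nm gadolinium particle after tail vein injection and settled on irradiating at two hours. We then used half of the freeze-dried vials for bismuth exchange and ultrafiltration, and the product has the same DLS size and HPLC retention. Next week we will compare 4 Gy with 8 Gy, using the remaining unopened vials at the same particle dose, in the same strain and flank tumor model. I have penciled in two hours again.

Two hours is the right booking. An interval needs to be reestablished when the injected particles lie near the kidney's filtration limit and have been through metal exchange, acid treatment or repeated ultrafiltration. Such handling may shift their size too little for DLS to register, yet enough to prolong circulation. Taylor dispersion sizing and fresh blood and tumor measurements are then needed.

Your mice will receive the unopened vials, which underwent none of that handling. You already have a time course for this very material, dose and model, and changing the radiation dose cannot affect where the particles go beforehand.

Confirm that the vials have been stored as specified, and reconstitute them as you did last month. Randomize the animals by tumor volume to particles or vehicle at 0, 4 and 8 Gy. Space the injections so that every mouse reaches the irradiator at two hours, verify the dosimetry at both settings, and record growth and tolerability as you normally would. This experiment needs no additional sizing or biodistribution work.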